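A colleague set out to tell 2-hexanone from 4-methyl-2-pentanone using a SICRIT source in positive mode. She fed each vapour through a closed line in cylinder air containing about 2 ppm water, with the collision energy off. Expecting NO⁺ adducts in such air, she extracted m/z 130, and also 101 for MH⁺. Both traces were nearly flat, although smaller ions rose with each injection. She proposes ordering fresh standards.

Keep the standards, because those smaller ions are probably their fragments. Air this dry can still ionise mainly by proton transfer, but from m/z 29, probably N₂H⁺. The energy released is the ketone's proton affinity minus nitrogen's, roughly 830 − 494, or over 300 kJ/mol, which can destroy nearly all MH⁺. She should scan a blank from m/z 10 and look for 29. Next she should humidify the carrier to recover 101, fragment it in argon near 20 V, and compare with the dry scans. Shared major fragments support this explanation and may distinguish her isomers.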